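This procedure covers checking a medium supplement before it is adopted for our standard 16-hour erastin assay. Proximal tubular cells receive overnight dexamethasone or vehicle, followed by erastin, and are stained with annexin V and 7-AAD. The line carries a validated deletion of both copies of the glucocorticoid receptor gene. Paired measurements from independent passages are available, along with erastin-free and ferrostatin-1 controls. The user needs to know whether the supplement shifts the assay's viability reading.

1. Check whether one harvest is adequate. In steroid-responsive tubular cells, dexamethasone can increase early death yet reduce later death, apparently because ferritin induction restricts iron. That situation calls for serial harvests and iron measurements. The late protection requires the glucocorticoid receptor, which this line lacks, so proceed with the ordinary endpoint comparison.

2. Apply the same gates to all samples and count double-negative cells as alive. Consistent gating keeps analysis choices from creating a difference.

3. Inspect the controls. Erastin-free cultures should be healthy, and ferrostatin-1 should prevent most of the killing, which supports ferroptosis as its cause. Erastin alone should leave room to detect a change in either direction.

4. Subtract vehicle viability from dexamethasone viability within each passage. Pairing removes much of the variation between runs.

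5. Report the mean difference and its 95% confidence interval for this line at 16 hours. Accept the supplement if the interval lies within the assay's preset tolerance, because a nonsignificant difference alone does not show equivalence.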